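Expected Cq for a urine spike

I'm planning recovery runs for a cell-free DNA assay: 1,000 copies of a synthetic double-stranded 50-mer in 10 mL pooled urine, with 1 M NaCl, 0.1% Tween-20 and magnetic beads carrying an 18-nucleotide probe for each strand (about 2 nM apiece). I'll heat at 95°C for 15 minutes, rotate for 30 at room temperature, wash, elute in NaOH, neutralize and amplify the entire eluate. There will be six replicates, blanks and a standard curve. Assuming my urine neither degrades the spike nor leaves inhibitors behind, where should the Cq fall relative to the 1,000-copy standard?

Because you amplify the entire eluate, efficient capture should put the Cq close to that of the 1,000-copy standard. Both strands have a probe, so there is no one-cycle penalty for recovering only half of each duplex.

What could undo this is the separated strands finding each other on cooling, since a 50-base-pair duplex is more stable than an 18-base-pair one. However, that race depends on concentration. A thousand copies in 10 mL is about 2 × 10⁻¹⁹ M, so each probe outnumbers the competing strand roughly ten billion to one. With a rough rate constant of 10⁶ per molar per second in high salt, a strand finds a probe in around ten minutes, somewhat longer on beads, whereas finding a partner strand would take on the order of 100,000 years. Reannealing is negligible.

The straightforward expectation holds. Your Cq should be at or slightly later than the standard, probably within a cycle given ordinary capture and handling losses. Recovery of 80% would add about 0.3 cycles, and 50% would add one.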